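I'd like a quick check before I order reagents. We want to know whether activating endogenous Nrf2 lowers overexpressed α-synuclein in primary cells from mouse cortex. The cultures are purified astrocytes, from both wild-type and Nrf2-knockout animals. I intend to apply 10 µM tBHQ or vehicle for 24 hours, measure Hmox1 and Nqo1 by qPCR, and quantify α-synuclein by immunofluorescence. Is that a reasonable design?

Yes, go ahead with tBHQ. It gives misleading negatives in cortical neurons, whose antioxidant defences are weak. In those cells, 10 µM induces the stress gene Jun, and α-synuclein can stay unchanged even after Nrf2 has been de-repressed and its targets induced. Your cultures are astrocytes, which already express Nrf2, have much stronger defences and do lower α-synuclein at this dose. You need neither a de-repression step nor a search for a gentler compound.

Treat both genotypes side by side, with the same solvent concentration in every well. Use the qPCR to confirm that Hmox1 and Nqo1 rise in the wild-type cells. Then image all groups with identical settings and calculate α-synuclein signal per cell, relative to each genotype's vehicle control. Count independent culture preparations as your replicates.

If the protein falls in wild-type astrocytes and that effect is lost in the knockouts, you can attribute it to Nrf2. Describe it as reduced protein burden in astrocytes, since staining does not measure degradation rate.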